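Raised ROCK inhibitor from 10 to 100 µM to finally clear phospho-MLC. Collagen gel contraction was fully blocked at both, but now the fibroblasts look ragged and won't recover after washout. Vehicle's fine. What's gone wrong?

Most likely 100 µM is simply toxic. Assuming this is Y-27632 or fasudil, that dose also inhibits related kinases such as PKN and PKC family members. ROCK inhibition alone makes fibroblasts spindly or stellate, but they normally recover within hours to a day of washout. I'd go back to 10 µM with fresh cells, since fully blocked contraction says it was already working.

You shouldn't expect phospho-MLC to disappear, because MLCK, MRCK and ZIPK also phosphorylate it. Ser19 phosphorylation often persists, particularly at the cell periphery. Phospho-MYPT1 Thr853 or diphospho-MLC Thr18/Ser19 will report ROCK inhibition better.

Two other things could contribute:

- Prolonged loss of tension can cause detachment and apoptosis, especially in low serum or floating gels. If so, shortening the exposure should improve recovery.
- The tenfold dose may have brought tenfold more solvent. This only matters if your vehicle wasn't matched to the higher dose. Keep DMSO at or below about 0.1%, or use water for Y-27632 dihydrochloride.

One experiment should settle the working dose:

- Treat with 0, 1, 3, 10, 30 and 100 µM, with equal vehicle throughout.
- Blot for phospho-MYPT1 and total MYPT1 after 30 to 60 minutes.
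- Measure contraction at your usual endpoint.
- Wash out, then check morphology and live/dead staining 24 and 48 hours later. Gels retain drug, so give them three washes of about 30 minutes each.

If phospho-MYPT1 and contraction bottom out by 10 µM and damage appears only above that, the extra drug is just adding toxicity. Use the lowest dose that blocks contraction reversibly, and don't rely on the 100 µM result, since dying cells can't contract either.

If you need to explain the remaining phospho-MLC, add the MLCK inhibitor ML-7 at 5 to 10 µM for an hour, bearing in mind its own limited selectivity. To confirm that contraction depends on ROCK, repeat with about 1 µM H-1152 or ROCK1/2 knockdown.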